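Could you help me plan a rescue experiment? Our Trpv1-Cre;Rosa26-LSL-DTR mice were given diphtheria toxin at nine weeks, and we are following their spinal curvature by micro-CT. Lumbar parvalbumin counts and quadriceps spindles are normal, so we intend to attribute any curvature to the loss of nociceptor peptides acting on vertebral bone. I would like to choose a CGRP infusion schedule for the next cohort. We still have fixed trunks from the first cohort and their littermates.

Examine those trunks before scheduling infusions. Cre permanently switched on the receptor in embryonic Trpv1-expressing cells, including some back muscle proprioceptors, so adult dosing can still kill them. Quadriceps and lumbar counts mostly reflect molecularly distinct limb proprioceptors.

In both groups, count T6-T9 parvalbumin neurons, innervated erector spinae spindles and tendon organs, and VGLUT1 boutons on median column motor neurons, using the lumbar lateral column for comparison.

If all are preserved, proceed with CGRP. If the back pathway is depleted, any curvature has a competing explanation that your rescue design must address.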